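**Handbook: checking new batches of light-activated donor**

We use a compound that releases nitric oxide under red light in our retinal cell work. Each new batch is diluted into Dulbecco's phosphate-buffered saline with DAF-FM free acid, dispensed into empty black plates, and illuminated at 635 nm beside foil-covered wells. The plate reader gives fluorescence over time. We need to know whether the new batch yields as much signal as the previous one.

Plain saline is a concern when living cells produce the signal, because their light response can vanish without pyruvate or reverse on succinate. These wells contain no cells and nothing that respires. Use the standard comparison in the buffer as written.

1. Run both batches at equal concentration on one plate, so that they share the same dye stock, pH and temperature.
2. Include lit and covered wells of dye alone, because illumination can alter the probe itself.
3. Apply the same irradiance and duration to both batches, since release depends on the light delivered.
4. Subtract the matching dye-only blank from each reading, then subtract covered from lit. This separates light-driven release from spontaneous breakdown.
5. Check a dilution series, because a saturated probe would hide batch differences.
6. Divide the new batch's corrected signal by the old batch's. Use early slopes if you want rates, because the fluorescent product accumulates.
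7. Confirm that a nitric oxide scavenger suppresses the signal, to support its identity.

If the new batch reads low, check its concentration and storage.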